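A normal rotarod result in experienced mice can miss a motor deficit

In behavioural batteries and longitudinal studies, mice often reach a demanding rotarod test after a few sessions on another protocol. If both genotypes have had equal practice, it is natural to read equal latencies to fall as normal coordination. Yet impaired mice can match controls at every speed.

Pgc1α SINE knockout mice on C57BL/6J with no known rotarod training are impaired at fixed speeds of 20 to 32 rpm at 4 to 6 months. At about 8 months, knockouts that have had a handful of accelerating trials show no detectable deficit on the same test, in either sex. They keep matching equally experienced controls on both protocols beyond a year of age, yet are impaired on an unfamiliar, rapidly reversing rod. At that age, the choice of task decides whether the deficit shows, though whether novelty or difficulty matters isn't established.

Learned skill may cover the deficit on familiar tasks. This explanation isn't proven, and cohort differences in age, site or handling could also account for the normal fixed-speed result.

When testing experienced mice, add two reversal trials at 10 rpm, reversing direction about every 15 seconds, for up to 5 minutes each. Repeat the familiar protocol at about the same age. Two reversal trials are enough to reveal a deficit that both accelerating and fixed-speed tests miss in the experienced knockouts. Start there with other lines too, although how widely the pattern holds isn't established. Don't assume that brief training or a gap of months makes earlier experience harmless.

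When planning a new cohort, running the demanding test first works. Give two trials accelerating from 0 to 10 rpm, then two each at 16, 20, 24, 28 and 32 rpm, lasting up to 60 seconds and at least 5 minutes apart. To check whether practice explains a null result, give that test to untrained littermates matched for age, site and handling. A clearly larger genotype gap in the untrained mice supports masking by practice.

Naive mice still need a hard test. On the standard accelerating rod, 3 to 30 rpm over 5 minutes, these knockouts show no deficit in their first session. Females are impaired only in the second session and males never are.

If experienced mutants match controls, report the result with their training history, and do not call their coordination normal until they have also passed a test that is both demanding and new to them.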